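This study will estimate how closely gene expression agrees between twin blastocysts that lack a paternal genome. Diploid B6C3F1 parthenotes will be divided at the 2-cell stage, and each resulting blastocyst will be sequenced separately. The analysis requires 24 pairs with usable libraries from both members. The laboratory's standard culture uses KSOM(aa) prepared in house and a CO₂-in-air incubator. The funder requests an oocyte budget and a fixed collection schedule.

The budget will be fixed after a medium pilot. Split parthenotes form blastocysts erratically in home-made KSOM(aa), for unknown reasons. Intact parthenotes and split fertilized embryos do well in it, so either rate would leave the sequencing badly short of pairs.

Pairs from one activation batch will be allocated to house medium or a commercial single-step human IVF medium, such as G-TL. Sisters will receive the same medium, and intact parthenotes will accompany each arm. At 72 hours, every pair will be recorded as giving two, one or no blastocysts. Survival after separation will not serve as an endpoint, because both cells nearly always survive.

For each medium, p will be the number of pairs giving two blastocysts divided by the number cultured. The requirement is 24/(a × s × p × q) oocytes. Here a is the fraction of oocytes becoming diploid 2-cell embryos, s the fraction successfully split, and q the fraction of complete pairs giving two usable libraries.

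Collections will be scheduled using the commercial medium and its measured p, unless house medium performs equally well on split parthenotes.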